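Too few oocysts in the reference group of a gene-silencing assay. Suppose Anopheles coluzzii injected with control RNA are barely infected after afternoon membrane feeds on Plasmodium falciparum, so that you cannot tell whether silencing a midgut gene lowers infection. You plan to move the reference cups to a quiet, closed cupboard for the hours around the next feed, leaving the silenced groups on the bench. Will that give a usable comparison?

Moving only the reference cups would confound the assay. Dark enclosure before, during and after the feed makes A. coluzzii more likely to be infected with P. falciparum, and to carry more oocysts, than standard lighting does. The increase occurs even with simultaneous feeding and no detectable difference in meal size. A gene with no role could then look necessary for infection.

When afternoon controls are too weakly infected to reveal a reduction, put every group through the dark regime, in identical containers.

1. Hold all cups in darkness for three hours before feeding.
2. Cover all cups with foil during the meal.
3. Keep them in an opaque box for about 18 hours afterwards.
4. Return them together to 12 hours light and 12 hours dark.

If several boxes are needed, put reference and silenced cups in each. This is only a partial remedy, as infection still varies between feeds and can be weak. Keep the regime for the entire experiment, and judge each silenced group against the identically enclosed reference cups from its own feed.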